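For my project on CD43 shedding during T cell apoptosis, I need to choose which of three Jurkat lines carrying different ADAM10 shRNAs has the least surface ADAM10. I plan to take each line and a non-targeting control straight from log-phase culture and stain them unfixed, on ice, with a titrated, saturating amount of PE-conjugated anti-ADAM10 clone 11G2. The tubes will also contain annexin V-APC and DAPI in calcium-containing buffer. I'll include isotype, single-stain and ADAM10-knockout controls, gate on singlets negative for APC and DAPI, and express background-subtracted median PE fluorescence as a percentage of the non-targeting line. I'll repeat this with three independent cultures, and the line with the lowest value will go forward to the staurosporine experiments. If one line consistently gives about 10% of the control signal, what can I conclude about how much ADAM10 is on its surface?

An antibody on living cells can drive its target inside, which would make surface ADAM10 harder to interpret. You are staining on ice, though, where endocytosis and shedding are largely stopped. Leaving the cells unfixed also preserves the epitope and keeps the antibody away from intracellular stores.

The calcium deserves a moment's thought, because calcium entry activates ADAM10 and exposes phosphatidylserine. But calcium outside cold, intact cells should not provide that signal, and you exclude the leaky and annexin-positive ones. Annexin V itself covers phosphatidylserine and could interfere with ADAM10 activity. That might matter in a shedding assay, but here you are measuring abundance on cells that have not bound it.

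Next, consider whether fluorescence tracks the amount of protein. With saturating, directly conjugated antibody, it should be close to proportional. The shRNAs reduce production without changing the protein's sequence, so there is little reason for 11G2 to bind differently between lines. Your knockout shows what zero looks like, which matters most for a weak signal, and the single stains take care of spillover. The non-targeting line accounts for the general effects of carrying the vector and a hairpin, while agreement across three cultures makes a staining accident unlikely.

You can therefore conclude, with good confidence, that a typical viable cell in that line carries roughly a tenth as much surface ADAM10 as a control cell, a reduction of about 90% in log-phase culture. How much CD43 the remaining enzyme can shed is what your next experiments will address. If that is the lowest of the three lines, take it forward as planned.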